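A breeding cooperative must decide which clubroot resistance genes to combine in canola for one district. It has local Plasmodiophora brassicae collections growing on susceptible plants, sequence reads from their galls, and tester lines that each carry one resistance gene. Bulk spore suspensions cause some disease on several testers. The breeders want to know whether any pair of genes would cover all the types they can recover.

Start with how a gall forms. Several genotypes infect one root, so bulk reactions cannot distinguish one genotype overcoming two genes from two genotypes overcoming one each. Choosing a pair requires separate isolates.

One spore would separate them, but it rarely infects. One host cell holds thousands of spores. If these sampled the gall randomly, they would preserve its diversity. Instead, the resulting isolates are usually nearly pure, probably because one genotype dominates each cell. A cell thus provides both an effective dose and uniformity.

It follows that neighbouring cells and loose spores must be excluded. Digest fresh, mature galls in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes. Pick intact, undivided cells and rinse away all free spores. Gently bead-vortex each in 100 µL of water for about 12 minutes, then inoculate three six-day-old susceptible seedlings.

Dominance within cells is inferred, so verify every isolate after five weeks. At 40× or more, retaining minor alleles from 5%, require mixed SNPs ÷ called SNPs of about 1% or less. Test several isolates per gall, and favour pairs in which at least one gene resists each isolate.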